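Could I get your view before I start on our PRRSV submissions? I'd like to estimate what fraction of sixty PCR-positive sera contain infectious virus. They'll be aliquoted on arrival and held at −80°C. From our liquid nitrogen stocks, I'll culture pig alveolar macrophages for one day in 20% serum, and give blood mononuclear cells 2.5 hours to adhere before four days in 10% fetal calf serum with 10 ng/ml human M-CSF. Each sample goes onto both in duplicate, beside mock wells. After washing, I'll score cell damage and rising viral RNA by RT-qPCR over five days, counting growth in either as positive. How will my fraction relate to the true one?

Your estimate depends first on whether the cells remain permissive, since freezing, culture or a human growth factor could conceivably leave them short of CD163, the essential PRRSV receptor. That would have to affect both preparations badly to cause widespread failure, and I think it unlikely. Cryopreserved alveolar macrophages are a standard isolation substrate and remain susceptible after a day in culture. Human M-CSF acts on pig monocytes, and four days of differentiation favours CD163 expression and susceptibility. Counting growth in either also cushions you against one weak batch.

The more realistic limit is sensitivity. Duplicate wells sample little serum, so a specimen with only a few infectious particles, or with neutralising antibody, may fail to grow. This matters little for strongly viraemic sera but could be appreciable if many have high Ct values. Your single freeze at −80°C should cost little, although infectivity lost in transit cannot be recovered.

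In the other direction, leftover inoculum RNA or serum toxicity could mimic infection. Washing and requiring a clear RNA rise over the post-wash level largely remove that concern, provided cell damage alone doesn't count.

I'd go ahead. Your fraction should be a reasonable, somewhat conservative estimate of the true one, close for fresh, high-titre sera and lower for weak or poorly shipped ones. Report it as the fraction with virus recoverable under these conditions, alongside Ct values, and include a known positive on each cell batch.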